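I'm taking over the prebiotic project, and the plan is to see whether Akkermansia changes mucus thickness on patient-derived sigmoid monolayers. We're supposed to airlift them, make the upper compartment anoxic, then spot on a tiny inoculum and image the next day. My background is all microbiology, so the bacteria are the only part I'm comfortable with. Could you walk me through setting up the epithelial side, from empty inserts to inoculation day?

Allow about three weeks, and start with the right membrane: 8 µm polyester carrying a dried collagen film. On standard 0.4 µm inserts, a healthy airlifted sheet can die or detach under anoxia with bacteria, while large pores alone prevent confluence. You need a completely confluent sheet before airlifting, so ask whoever maintains the organoids to help with your first seeding.

Plasma-treat the membrane (100,000 pores/cm²) for five minutes. Apply 5% aqueous aminopropyltriethoxysilane for an hour, wash, apply 1% glutaraldehyde for 30 minutes and air-dry. Gel 200 µL neutralised 1 mg/mL collagen I on it in a 12 mm mould for 30 minutes at 37 °C. Unmould, dry at 40 °C for at least five hours and rinse three times. Attach to an oxygen-impermeable insert with medical double-sided tape, disinfect with 70% ethanol, dry and rinse. Coat with 500 µL 1% Matrigel for 30 minutes at 37 °C.

Digest actively growing organoids in TrypLE for five to ten minutes to get small clumps. Seed about 600,000 cells/cm², often six to twelve domes' worth per cm², with expansion medium above and below. Include 10 µM Y-27632 for the first two days to limit cell death, and feed every other day.

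After five to seven days, look for a gap-free sheet and electrical resistance (TEER) levelling off, typically above 200 to 300 ohm·cm² after subtracting a blank. Remove the top medium and feed from below for four days with 33 ng/mL vasoactive intestinal peptide and Wnt/R-spondin/noggin medium (20 ng/mL Wnt-3a). Withdrawing growth factors thickens mucus but reduces viability. The surface should glisten. If medium keeps pooling on top, the sheet is leaking, so resubmerge it in expansion medium for a few days. Stop antibiotics at least three days before inoculation.

The epithelium still needs oxygen from below, so don't leave the whole plate in the anaerobic chamber overnight. Use a gassed lid sealed to the inserts, or fit butyl stoppers inside the chamber and return the plate to the CO2 incubator, allowing about 18 hours for oxygen to fall. Check anoxia and survival without bacteria first. The film may not suit every donor, so pilot each with bacteria alongside standard inserts, imaging the whole membrane for holes.

On the day, refresh the basal medium and spot on 2 to 5 µL without touching the surface. Wash the bacteria first, because mucin from their medium confounds the readout, and include vehicle and heat-killed controls for each donor. Measure thickness live by confocal microscopy, from dye-labelled cells to settled 1 µm fluorescent beads, at five or more positions spanning centre and edge. Formalin collapses mucus and rinsing strips it, so keep separate inserts for TEER.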